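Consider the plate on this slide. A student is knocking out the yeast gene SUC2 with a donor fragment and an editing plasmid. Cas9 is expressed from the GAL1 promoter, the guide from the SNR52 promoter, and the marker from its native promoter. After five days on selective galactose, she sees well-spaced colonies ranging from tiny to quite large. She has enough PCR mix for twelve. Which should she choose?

Ordinarily you would take well-grown colonies, a habit that backfires when a plasmid has two GAL1 promoters, because recombination between them tends to yield large, poorly edited colonies. Now count hers. There is just one, since the guide uses SNR52, so that route is closed. Single-GAL1 plasmids can also give mixed sizes, with no known link to editing. She has no reason to hunt for tiny colonies. She should pick twelve convenient, isolated ones, large ones included, amplify from outside the donor arms, and sequence the clean positives.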